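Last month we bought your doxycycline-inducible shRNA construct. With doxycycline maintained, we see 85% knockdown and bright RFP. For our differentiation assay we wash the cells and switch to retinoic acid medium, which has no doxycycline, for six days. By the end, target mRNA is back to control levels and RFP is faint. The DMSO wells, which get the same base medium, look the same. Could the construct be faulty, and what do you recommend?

The construct is very unlikely to be faulty. It needs continuous doxycycline, and your differentiation medium has none. After washout, hairpin and RFP expression stop and the target recovers over several days. The 85% knockdown shows that the construct works, and the matching DMSO wells point away from an effect of retinoic acid.

Add doxycycline at your current working concentration to both the retinoic acid and DMSO media for all six days. Replace it at least every 48 hours, since it loses activity in culture, and protect both compounds from light. Induce for about 72 hours beforehand, or longer for a stable protein, so that the target is already depleted when differentiation starts. Include a non-targeting hairpin line with doxycycline, because the drug can itself affect mitochondria and differentiation, along with uninduced wells of your knockdown line.

To confirm the fix, run wells with and without continued doxycycline, checking RFP and target mRNA on days 0, 3 and 6, and protein at the end if possible.

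If knockdown still fades with doxycycline present, particularly in the retinoic acid wells, the promoter may be silenced as the cells differentiate. In that case, titrate doxycycline up to about 1 to 2 µg/mL, maintain selection until differentiation begins, or sort for bright RFP cells. Should that fail, contact us about alternative promoters.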